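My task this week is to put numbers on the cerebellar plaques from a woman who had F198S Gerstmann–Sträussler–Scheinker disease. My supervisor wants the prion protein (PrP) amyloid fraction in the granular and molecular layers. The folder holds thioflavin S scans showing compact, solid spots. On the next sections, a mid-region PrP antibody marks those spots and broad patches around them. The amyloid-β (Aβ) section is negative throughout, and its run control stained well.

Is there any reason to distrust the bright spots? With this mutation, trouble comes when cerebellum is stained with oligothiophenes such as pFTAA or HS-84. Those can leave the cores invisible and show an outer ring that is probably Aβ. My scans are thioflavin S, which does stain these cores, so that concern does not apply. The spots match PrP, and there is no Aβ staining to suggest enlarged outlines. I can measure them in the normal way.

I will trace the two layers, discard damaged areas and choose a cutoff above background. After applying it consistently, I will look over the masks for dust and autofluorescence. For each layer, the answer is the summed core area divided by the tissue area examined, times 100.

The broad antibody patches include diffuse PrP, so I expect their area to be many times larger and will tabulate it separately as total PrP. Nothing here calls for more staining. I will start tracing this afternoon and send the table with a few overlays.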